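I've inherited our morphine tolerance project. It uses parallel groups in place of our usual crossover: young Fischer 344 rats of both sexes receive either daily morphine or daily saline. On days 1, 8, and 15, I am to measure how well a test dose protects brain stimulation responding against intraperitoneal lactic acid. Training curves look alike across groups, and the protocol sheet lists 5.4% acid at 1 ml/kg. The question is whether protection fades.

A rushed analysis could report tolerance in females that simply never recovered from day 1. One 5.4% injection can practically halt their responding, and the deficit may outlast my whole schedule. Similar training curves won't warn me. I'll first work upward from weak acid within each sex until maximal rates fall partially and comparably, probably at 1.8% for females and triple that for males. I'll confirm original baselines before each challenge and assess tolerance within sex. Other labs report mixed findings, and recovery is little studied, so I need to check both here.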